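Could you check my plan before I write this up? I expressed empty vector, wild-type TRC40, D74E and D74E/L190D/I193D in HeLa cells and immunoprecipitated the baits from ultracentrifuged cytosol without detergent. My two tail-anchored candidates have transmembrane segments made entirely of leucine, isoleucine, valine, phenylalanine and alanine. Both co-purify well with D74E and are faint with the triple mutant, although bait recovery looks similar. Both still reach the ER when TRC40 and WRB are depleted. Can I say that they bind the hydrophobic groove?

Both of your transmembrane segments are purely hydrophobic, with no central histidine, so the usual reading of the aspartate mutant applies. Extra care is needed when a segment has such a histidine, as in golgin-84, CASP and giantin. Those proteins stay bound to L190D/I193D, possibly because its negative patch suits them, and a lysine version is needed before judging their groove dependence. Your candidates lack that feature and lose binding, so you can proceed with the constructs you have.

Divide each candidate's blot signal by the bait signal in the same lane, then divide the triple-mutant value by the D74E value. Check that inputs are comparable and that the empty-vector lane is clean. A ratio reproducibly well below one supports ordinary groove binding.

Normal ER localization after depletion does not weaken this conclusion. Sec61β also arrives without the pathway, yet needs the groove to be trapped. Report groove-dependent association, with backup delivery as a likely explanation for the localization. Co-purification alone does not show that the complexes are targeting intermediates.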